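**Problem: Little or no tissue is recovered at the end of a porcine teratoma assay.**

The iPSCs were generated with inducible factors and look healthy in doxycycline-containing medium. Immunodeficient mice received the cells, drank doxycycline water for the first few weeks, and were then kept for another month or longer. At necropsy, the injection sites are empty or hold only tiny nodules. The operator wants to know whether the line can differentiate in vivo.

**Possible cause:** Withdrawal came too early and lasted too long. Grafts can go on needing the transgenes, and even sizable ones may halve in width within a week off doxycycline. An empty site therefore does not rule out differentiation potential.

**Remedy:** Repeat with at least six mice per group, including a doxycycline-free group kept equally long. Provide 2 mg/mL doxycycline water from injection until tumors measure almost 10 mm, within welfare limits. This can take around seven weeks, but go by size. Switch to ordinary water, check diameters daily and take the tissue on day seven. Take it earlier if it halves in diameter or reaches 5 mm. Never wait for it to grow back.

**Confirmation:** Supplement histology with βIII-tubulin, smooth muscle actin and SOX17 staining that overlaps a donor marker.

**Limits:** Success indicates three-lineage capacity after transgene-supported growth and leaves complete reprogramming unproven. The timings are thinly supported, so verify them with your own measurements. Some lines never form tumors despite induction, and transgene-independent lines need only the standard assay.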